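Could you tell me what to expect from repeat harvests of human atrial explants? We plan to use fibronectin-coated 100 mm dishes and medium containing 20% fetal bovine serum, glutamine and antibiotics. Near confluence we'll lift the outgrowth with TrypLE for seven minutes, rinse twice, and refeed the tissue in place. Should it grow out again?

People usually worry about leftover enzyme harming the tissue, but your two rinses deal with that. Your plan does resemble a troublesome one, in which a digested surface is reused. Digestion can remove exposed proteins beyond its target, and in serum-free heart cultures TrypLE probably strips the fibronectin. Emerging cells then lose their footing, and later harvests can collapse unless the dish is recoated.

That failure needs the lost attachment proteins to go unreplaced. Your medium is 20% serum, which brings its own, including vitronectin, and these settle onto the plastic when you feed.

So expect fresh outgrowth, in amounts that vary by donor, with no recoating step. Collect the cells, rinse gently enough to leave the explants seated, and add your usual medium. Harvest again near confluence, typically in about a week.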